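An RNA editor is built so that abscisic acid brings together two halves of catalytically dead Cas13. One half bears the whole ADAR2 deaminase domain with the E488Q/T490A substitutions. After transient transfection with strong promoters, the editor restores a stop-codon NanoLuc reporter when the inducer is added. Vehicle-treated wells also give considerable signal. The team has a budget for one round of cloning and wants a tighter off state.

Question 1. Why might spending the budget on shorter guides accomplish little?

Answer. Abscisic acid controls assembly of Cas13, but the attached deaminase is active regardless. An overexpressed hyperactive deaminase can restore the reporter without a guide, presumably by acting on the transcript's own folds. The targeting guide tends to add only a slight increment. Shortening it therefore addresses a minor source and may reduce induced editing as well.

Question 2. Which measurements should decide how the budget is spent?

Answer. Measure reporter alone (R), reporter plus deaminase half (A), that mixture plus targeting guide (G), the full system with vehicle (D), and the full system with inducer (L). Normalize to a second luciferase on the reporter plasmid and keep deaminase expression equal.

Guide-independent editing is roughly A−R, the guide's contribution is G−A, and uninduced reassembly is D−G. Interactions make these approximate. Substitute a non-targeting guide in G to test specificity, and use an unrelated fusion partner in A to test whether Cas13 is needed. These checks matter because the expected ranking has narrow support and could change with a self-assembling split site, low expression or an endogenous target.

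Question 3. What should the team build, and how should it judge success?

Answer. If (A−R)/(D−R) is large, it should build wild-type and alternative hyperactive deaminase versions. E488Q/T490A tends to increase both induced and uninduced editing, so the brightest construct may be a poor switch. The winner has the highest L/D among those that edit enough. L/R would overstate the range. Lower expression is another option to test. Guide changes are warranted for substantial G−A, and split-site or dimerizer changes for substantial D−G.

The team should then tile spacer lengths, including 50 nucleotides, and mismatch positions with and without inducer. Finally, it should sequence RT-PCR products and calculate editing as guanosine peak height divided by adenosine plus guanosine peak heights.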